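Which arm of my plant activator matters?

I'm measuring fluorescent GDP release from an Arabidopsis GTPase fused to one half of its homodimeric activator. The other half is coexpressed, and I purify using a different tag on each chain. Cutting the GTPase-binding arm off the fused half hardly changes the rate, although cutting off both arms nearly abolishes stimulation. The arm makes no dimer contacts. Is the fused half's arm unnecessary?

Normally one reads an unchanged rate as dispensability, but that assumes the complex survived after purification. Losing a GTPase contact can free the unfused half even when the dimer contacts are untouched. It then forms wild-type dimers that may supply the missing activity in trans.

Run this particular mutant, and your other constructs, through size exclusion with multiangle light scattering at assay temperature in assay buffer. Call the arm unnecessary only if the mutant remains one species of the correct mass. If free dimers or larger assemblies appear, turn to the reciprocal deletion, provided it stays intact.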